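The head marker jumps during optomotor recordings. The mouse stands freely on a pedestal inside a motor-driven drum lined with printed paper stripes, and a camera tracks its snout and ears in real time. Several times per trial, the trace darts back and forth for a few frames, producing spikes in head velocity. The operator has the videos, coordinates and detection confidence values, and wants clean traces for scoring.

**Likely cause.** The tracker is probably misplacing a landmark. Similar bursts can have another source on rigs where a virtual cylinder follows the head. There, a fast shift can startle the mouse, whose jerk triggers a further shift, and the remedy is to slow the recentering. A paper drum cannot shift in response to the tracker, so ordinary tracking repairs are all that this symptom calls for.

**Check.** Overlay the coordinates on the video and step through several bursts. See whether the marker leaps to a paw, the tail or a reflection.

**Fix.** Improve focus and lighting, remove glare, and mask out the drum wall. Reject detections with low confidence or physically impossible displacements. Interpolate only very short gaps, and omit longer ones from scoring. If fine jitter remains, use the lightest smoothing that controls it. Keep any movements that the video shows to be real.

**Confirm.** Reprocess the saved videos and verify that the marker stays on the head. Replay is an adequate test because tracker settings never affect what this mouse sees.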